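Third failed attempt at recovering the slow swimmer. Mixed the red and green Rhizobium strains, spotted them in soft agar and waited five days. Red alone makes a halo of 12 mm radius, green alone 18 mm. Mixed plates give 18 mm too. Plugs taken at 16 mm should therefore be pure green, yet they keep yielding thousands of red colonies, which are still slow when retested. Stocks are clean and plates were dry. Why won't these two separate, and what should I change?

Most likely the red cells spread well beyond their visible halo. The edge you see marks where cells become dense enough to scatter light noticeably, and five days is ample for swimmers to get further. Clear agar a few millimetres outside a halo can hold millions of viable cells per ml in Bradyrhizobium, and your Rhizobium may behave similarly. A plug from within the green halo can hold millions of cells, so thousands of red colonies may still be under 1% of the total.

To check, take equal plugs at 12, 16, 20 and 24 mm from red-only and mixed plates, then dilute and count both colours. Use the full dilution series even where the agar looks empty, and take your blank from an uninoculated plate.

- If red alone also reaches 16 mm, it is the invisible fringe. Choose sampling positions from the red-to-green ratio.
- If red gets much further in the mixture, green is probably helping it, perhaps by creating an attractant gradient. Try a more dilute inoculum and earlier sampling.
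- If red counts are erratic or hardly fall with distance, look for red cells in undisturbed agar by microscopy. If there are none, suspect carryover. Use a fresh corer each time and work from the outside in.

Expect swimming to enrich rather than purify. To recover the slow strain, sample the centre, where its share should be highest, and restreak a red colony twice on ordinary agar. The slow red colonies you already have will do just as well. For green, streak from the outermost edge. If you need to separate unlabelled strains this way, repeat the centre or edge transfer for two or three rounds, then test single colonies.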